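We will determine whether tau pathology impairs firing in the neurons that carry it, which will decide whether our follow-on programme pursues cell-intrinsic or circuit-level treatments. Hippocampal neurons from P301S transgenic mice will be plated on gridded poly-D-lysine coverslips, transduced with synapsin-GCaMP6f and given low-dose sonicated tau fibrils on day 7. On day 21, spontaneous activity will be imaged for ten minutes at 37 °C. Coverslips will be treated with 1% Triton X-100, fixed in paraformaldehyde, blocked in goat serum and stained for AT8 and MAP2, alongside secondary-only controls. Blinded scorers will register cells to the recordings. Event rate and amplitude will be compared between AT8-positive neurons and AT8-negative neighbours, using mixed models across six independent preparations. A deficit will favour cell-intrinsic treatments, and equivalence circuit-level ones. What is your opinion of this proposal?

The most costly outcome would be apparent equivalence that sends the programme towards circuit treatments even though tau harms the neurons carrying it. This could happen if the AT8-negative group were itself affected.

The staining order makes that plausible. Applying 1% Triton before fixation extracts soluble proteins, including much phosphorylated and oligomeric tau, and leaves mainly insoluble aggregates. That is useful for identifying inclusions, but these neurons all come from P301S mice, and those rich in soluble abnormal tau would be scored as negative. Results differ between labs on how common such neurons are after seeding. If soluble species impair firing, both groups could be similarly impaired. Secondary-only controls would look clean, and blinded scorers could not detect antigen already washed away. Extraction may also detach fragile cells, further selecting the comparison.

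A second route to false equivalence lies in the recording. By day 21, hippocampal cultures commonly fire in synchronised bursts, which dominate calcium signals. A neuron with reduced excitability may still join every burst and so match its neighbours' event rate. Amplitude offers some protection, but strong shared drive and indicator saturation can conceal differences in spike number.

Other concerns are weaker. Residual seeds should not stain with AT8 if they are ordinary unphosphorylated recombinant fibrils. Two weeks is a reasonable period for seeding, and inadequate pathology would be obvious. Loss of GCaMP during extraction need not prevent registration, because the grid preserves positions. Indicator toxicity should affect both groups similarly.

The proposal therefore carries a substantial risk of falsely favouring circuit treatments, and two changes are warranted. First, fix the recorded coverslips before permeabilising them, scoring AT8 as a graded signal that includes diffuse staining, since some phosphorylation is normal in young neurons. Second, end each recording with graded field stimulation under synaptic blockade, so that responsiveness is tested without shared drive. It is nearly certain that the present order removes soluble tau. How much that loss or synchrony would hide is less certain, but equivalence under the current design could not safely decide the programme.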